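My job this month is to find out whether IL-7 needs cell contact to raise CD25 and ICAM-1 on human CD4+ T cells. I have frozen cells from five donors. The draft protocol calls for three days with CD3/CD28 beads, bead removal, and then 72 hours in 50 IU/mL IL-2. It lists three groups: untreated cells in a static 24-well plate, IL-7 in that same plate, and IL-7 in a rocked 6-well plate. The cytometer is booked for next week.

The draft lacks untreated rocked cells, and that is the group I need most. Rocking alone will probably pull CD25 and ICAM-1 down, regardless of the beads and IL-2. If IL-7 then lifts them from that lower starting point, they could land near the untreated static level. I would conclude that IL-7 needs contact when it had worked perfectly well.

So I'll run four groups, with and without IL-7 under each condition, all drawn from one activated batch per donor. The plates need fixing too, since wider wells can separate cells without any motion. I'll use 6-well plates throughout, with the same volume and density.

I'll stain on the day of the split and again at 48 and 72 hours. Most cells may stay positive while getting dimmer, so I want median fluorescence over the whole live singlet gate as well as percentages.

My first calculation will use only untreated wells: d = log2(rocked median / static median), per donor and marker. I predict d below zero but cannot say how far, so any gap I draw for group meeting gets labeled schematic. These five donors will supply the mean and spread for sizing the full experiment.

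Next comes log2(IL-7 / untreated), once for static and once for rocked cells. Comparing those within each donor tells me whether the response changed.

I also need photographs showing fewer clusters and a dye showing comparable viability. If the baseline does fall, I'll describe any altered response as the joint result of rocking, contact and activation state. Static wells with an LFA-1 blocking antibody and an isotype control will give me a second test of contact.

I shouldn't oversell the prediction. It has little evidence behind it, other labs get varying results, and matching the plates could narrow the gap. My untreated wells will settle it for our setup.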